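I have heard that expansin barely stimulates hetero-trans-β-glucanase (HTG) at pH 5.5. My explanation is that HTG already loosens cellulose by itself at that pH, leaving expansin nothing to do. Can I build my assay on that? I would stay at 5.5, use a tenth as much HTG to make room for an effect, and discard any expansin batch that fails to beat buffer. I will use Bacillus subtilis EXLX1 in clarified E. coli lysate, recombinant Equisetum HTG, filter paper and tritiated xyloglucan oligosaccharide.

Your rule for discarding batches depends on an unproven mechanism. The dip is real, but its cause is unknown. HTG might loosen cellulose near pH 5.5, as you suggest. Alternatively, expansin might relieve pH-dependent, unproductive binding of HTG, although stimulation survives a thousandfold excess of bovine serum albumin (BSA), which argues against nonspecific blocking. Your plan assumes both that the first idea is right and that dilution would restore the response, so it could still condemn good batches.

You can avoid both assumptions by changing the pH. With your proteins, stimulation is strongest at 4.5 and moderate at 6–6.8. Change the control too, because comparison with buffer credits any lysate or glycerol effect to expansin.

1. Plan triplicates of each batch, matched empty-vector lysate and inactive-HTG blanks. Keep BSA in all of them to control for general protein effects.
2. Adjust your succinate until a scaled-up mock reaction reads pH 4.5. The phosphate added with the sample shifts the pH, so the stock's reading is not enough.
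3. Wet 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline containing 400–800 ng of expansin or the matched control.
4. Add 10 µl containing HTG, 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% BSA.
5. Incubate sealed at 22°C for 24 hours, within HTG's linear range, and stop with 30% formic acid.
6. Wash with 6 M NaOH for 12 hours at 20°C, then for one hour at 100°C, using resistant vessels and face protection. Rinse overnight in running water.
7. Scintillation-count the paper, subtract the blanks, and divide each batch's counts by the matched control's.

Build the assay on pH 4.5, and accept the batches whose ratio there is reproducibly above 1.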